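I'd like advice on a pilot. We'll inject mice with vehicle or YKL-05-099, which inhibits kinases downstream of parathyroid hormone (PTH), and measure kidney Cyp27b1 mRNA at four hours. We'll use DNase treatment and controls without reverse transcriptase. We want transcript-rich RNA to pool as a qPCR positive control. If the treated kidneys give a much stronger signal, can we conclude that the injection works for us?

Genomic DNA is the usual worry, and your DNase step and controls deal with it. Your design does resemble a risky one, in which a lone inhibitor disturbs a second process and its target gets credit for both. YKL-05-099 can raise PTH in mice, probably explaining an enhancer phospho-CREB response that the unrelated SK-124 lacks. Reports conflict, so anyone claiming a direct kidney mechanism should check hormone levels over time and compare the two drugs.

That mistake requires a claim about the route, though, and you only want RNA for a positive control. PTH may well contribute, but the transcript makes the same template whichever signal induced it.

So yes, a reproducible increase over vehicle would answer your question. Run the two groups as planned, pool the strongly expressing samples, and freeze the RNA in single-use aliquots.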